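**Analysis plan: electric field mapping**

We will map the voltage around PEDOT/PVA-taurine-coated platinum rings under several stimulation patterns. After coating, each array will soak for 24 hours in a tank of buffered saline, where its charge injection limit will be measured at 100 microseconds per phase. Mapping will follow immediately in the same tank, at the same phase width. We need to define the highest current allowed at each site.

The arrays remain immersed from measurement through to use. A fresh limit can overstate safe charge when the coating is subsequently dried and sterilised with ethylene oxide, but neither step occurs here, so it describes the electrodes as they will be used.

For each site, we will find the biphasic, charge-balanced current that brings end-of-phase cathodic polarisation, excluding access voltage, to −0.6 V against Ag/AgCl. We will report the corresponding charge per geometric area, adopt this as-fabricated value as the limit, and keep mapping currents below the current that defines it.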